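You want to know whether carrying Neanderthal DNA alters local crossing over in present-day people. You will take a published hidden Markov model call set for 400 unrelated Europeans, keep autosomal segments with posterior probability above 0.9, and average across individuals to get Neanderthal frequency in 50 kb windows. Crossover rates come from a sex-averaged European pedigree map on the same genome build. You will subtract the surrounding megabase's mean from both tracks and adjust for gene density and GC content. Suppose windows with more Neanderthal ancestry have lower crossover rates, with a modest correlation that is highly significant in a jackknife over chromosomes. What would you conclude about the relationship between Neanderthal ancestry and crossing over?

Neanderthal DNA entered the population as long haplotypes, which crossovers have since cut into shorter pieces. Where crossing over is frequent, the surviving pieces are shorter, although cutting alone does not change the expected amount of ancestry.

Selection then removed some of those pieces. Purging harmful alleles should take more linked ancestry with it where recombination is low, producing a positive correlation. That is the opposite of the supposed result, so it is a poor explanation here. Adaptive introgression could matter at particular loci, but is less likely to create a pattern spread across chromosomes.

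The surviving pieces next pass through the hidden Markov model. Long segments carry many informative variants and readily exceed a posterior of 0.9. Short ones carry fewer and are more often discarded, effectively being counted as modern human DNA. Confident calls should also tend to stop near hotspots. Averaging over 400 people preserves this loss, because they share much the same recombination landscape. Uniform true ancestry could therefore yield lower called ancestry wherever crossover rates are high.

Subtracting the megabase mean removes broad trends, but leaves variation at about the scale of the segments themselves, where this bias should operate. Gene density and GC content do not measure detectability. The jackknife shows that the association is consistent across chromosomes, as a systematic calling bias would be. Coordinate mismatch is unlikely on a shared build, and pedigree map noise should mostly weaken the correlation.

The map also averages over parents who, at most windows, overwhelmingly lack Neanderthal DNA. It never compares carriers with noncarriers, and any carrier effect would be greatly diluted.

I would read the result as most likely reflecting easier detection of Neanderthal segments where recombination is low. I am very sure it does not establish that they suppress crossovers, and moderately confident that detection explains most of it. My one check would be to simulate neutral introgression on this map, with no effect on crossing over, and run the same caller, threshold and analysis.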